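A reference that does some of the treatment's work makes the treatment look weak. Take RNA splicing, where short sequences are tested against a supposedly neutral insert. That insert may contain an overlooked motif that suppresses a splice site. Real suppressors then resemble the control and are dismissed.

Or take yeast aging. Researchers compare the nutrient L-serine with its mirror image, expecting the latter to do nothing. At high doses it extends lifespan too, and nobody knows why. Subtract its effect, and you discard some of the real benefit.

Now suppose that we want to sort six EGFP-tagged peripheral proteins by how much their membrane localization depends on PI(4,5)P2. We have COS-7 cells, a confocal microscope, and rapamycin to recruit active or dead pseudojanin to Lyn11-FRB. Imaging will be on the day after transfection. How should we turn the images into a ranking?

Any ranking needs a starting point, and the handiest one, just before the drug, already includes our equipment. Whatever the equipment displaces goes uncounted. The anchor is our neutral insert, our mirror-image nutrient, and a protein that it disturbs could rank too low.

Analogy only raises that suspicion, but Lyn11-FRB is known to be capable of reducing one protein's localization, by an unknown route. Scaling to pre-rapamycin signal would hide this, as would comparing with dead enzyme.

So first image all six with and without anchor, at equal expression, DNA and timing. Divide membrane intensity by membrane plus cytosolic intensity, and leave those values unnormalized. If they fall, try less anchor, confirming that localization recovers and rapamycin still releases a lipid reporter. Before ranking any protein last, test it anchor-free with roughly 14 hours of constitutive 5-phosphatase IV, against inactive enzyme and protein alone.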